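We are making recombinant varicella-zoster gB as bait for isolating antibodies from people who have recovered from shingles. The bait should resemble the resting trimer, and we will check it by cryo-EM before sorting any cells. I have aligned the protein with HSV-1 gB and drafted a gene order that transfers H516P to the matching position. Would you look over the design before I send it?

Remove the proline from your order. In HSV-1, the resting trimer needs a straight central helix just as postfusion gB does, so H516P strands it in an open intermediate. Your bait could lack epitopes unique to the closed apex.

Order full-length wild type, plus a version with cysteines at the positions matching HSV-1 S392 and A527, which are neighbors in the closed state. Extract both in DDM/CHS at pH 8. Transfer to varicella-zoster gB is uncertain, so use 3D classification to choose the preparation richest in sealed, straight-helix trimers.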